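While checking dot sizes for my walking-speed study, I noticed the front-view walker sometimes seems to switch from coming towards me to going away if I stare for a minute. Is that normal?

Yes, that's normal. A point-light walker without depth cues fits both directions equally well, so it flips like a Necker cube, especially with prolonged viewing. Most people see it facing them more often than not, which is called the facing-the-viewer bias.

Flips are much less common in trials lasting a second or two, so for a speed study you can probably carry on as you are. If perceived direction matters to your design, there are some easy options:

- Add perspective and hide dots as they pass behind the body, which favours one interpretation.
- Ask a few pilot participants to report direction after each clip, to see how often it varies.
- Use a side view if the viewpoint is negotiable, since it also makes stride length easier to see.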